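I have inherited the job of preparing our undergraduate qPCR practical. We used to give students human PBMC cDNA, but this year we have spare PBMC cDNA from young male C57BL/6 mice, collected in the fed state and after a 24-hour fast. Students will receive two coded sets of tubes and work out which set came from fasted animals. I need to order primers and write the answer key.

I will build the key around Srebf1, Insig1 and Scd1. The set with lower normalized expression should be the fasted one, because falling insulin represses the SREBP-1 pathway.

Borrowing the human rule that PPARα targets rise could make students swap the labels. In mouse PBMCs after this fast, Plin2 decreases, while Cpt1a and Slc25a20 do not clearly increase.

Not every lab finds the same pattern, so I will run the tubes myself with their identities known and confirm the three decreases before printing anything.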